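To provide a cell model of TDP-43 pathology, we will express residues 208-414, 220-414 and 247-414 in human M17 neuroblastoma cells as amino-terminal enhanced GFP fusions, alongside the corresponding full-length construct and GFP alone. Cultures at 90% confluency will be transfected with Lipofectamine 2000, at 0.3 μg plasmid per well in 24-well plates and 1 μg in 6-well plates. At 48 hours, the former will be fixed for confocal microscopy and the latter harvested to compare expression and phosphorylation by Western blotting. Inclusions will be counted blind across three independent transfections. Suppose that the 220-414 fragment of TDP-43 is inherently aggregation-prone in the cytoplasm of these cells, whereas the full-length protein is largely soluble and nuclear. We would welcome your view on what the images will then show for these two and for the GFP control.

GFP tagging was established largely with folded, soluble proteins, and it relies on the tag folding independently, remaining fluorescent and leaving its partner's behaviour alone. Your fragment is a different sort of partner, with a truncated RNA-recognition domain followed by a disordered, low-complexity tail, so those assumptions deserve a look.

The main worry is that EGFP, which is larger than the fragment, could itself create inclusions. However, EGFP is highly soluble and dimerises only weakly, and it is more likely to stabilise or mildly solubilise a fragment than to drive its aggregation. It may shift the proportion of cells with inclusions, but under your supposition the tendency already belongs to the fragment. GFP alone and the full-length fusion would reveal any general clumping caused by the tag or overexpression, although only an untagged or small-epitope version would establish the untagged frequency.

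The converse worry is that aggregation could prevent GFP from folding and leave the inclusions dark. That is mainly a problem when GFP follows a rapidly misfolding partner. Here it is translated first, and once folded it generally stays fluorescent within inclusions and after formaldehyde fixation. Nearly all the incorporated GFP would have to be dark to hide such concentrated deposits, which is unlikely.

At 48 hours, I would expect GFP-220-414, which lacks the nuclear localisation signal, to form bright cytoplasmic puncta or larger, often perinuclear inclusions in a subset of transfected cells, especially the stronger expressers. There will also be diffuse signal, some of it possibly nuclear. Full-length GFP-TDP-43 should be predominantly nuclear, diffuse or finely speckled, with few cytoplasmic inclusions and perhaps occasional nuclear foci at high expression. GFP alone should fill both nucleus and cytoplasm evenly, with essentially no inclusions. Your blind counts should therefore put the fragment clearly above both controls.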